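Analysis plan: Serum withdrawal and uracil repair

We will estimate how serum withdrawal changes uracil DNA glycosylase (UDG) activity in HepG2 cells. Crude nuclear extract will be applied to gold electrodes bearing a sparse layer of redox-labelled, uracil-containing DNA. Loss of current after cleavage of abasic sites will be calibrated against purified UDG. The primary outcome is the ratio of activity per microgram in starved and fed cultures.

Samples and calibrators will contain 1 µg/ml herring sperm DNA from the outset. Without competitor, HepG2 extract suppresses uracil removal from tethered DNA, presumably through other proteins occupying the substrate. Larger loads deepen the suppression, and small ones give barely detectable activity. Dividing such readings by protein mass would yield a misleading ratio, and calibrator performance would not expose the error.

Because this dose comes from coated wells, we will confirm its suitability for electrodes. In one session, pooled extract from each condition will be measured at 0.2, 0.5, 1, 2 and 4 µg, with competitor present and absent. Purified UDG and electrodes carrying undamaged DNA will be tested in both buffers. Specific cleavage is defined as fractional current loss on uracil DNA minus that on undamaged DNA.

The buffer will be accepted if it increases specific cleavage by extract while preserving the calibration. We will then calculate the primary ratio solely from competitor-containing reactions, at a single load that gives proportional activity in both conditions.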